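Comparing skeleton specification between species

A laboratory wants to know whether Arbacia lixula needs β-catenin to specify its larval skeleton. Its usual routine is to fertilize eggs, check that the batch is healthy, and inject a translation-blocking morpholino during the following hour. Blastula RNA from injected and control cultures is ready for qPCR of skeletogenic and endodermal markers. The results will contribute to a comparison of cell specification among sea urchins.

These eggs met sperm before they received the morpholino. Any β-catenin made in between remains available, because a morpholino only prevents further synthesis.

That interval can decide the answer. In Paracentrotus lividus, some 20 minutes of translation supports skeletogenic transcripts at approximately normal qPCR levels, although the embryos still become animalized. A block established before fertilization abolishes the same transcripts. An apparent evolutionary difference could thus reflect injection schedules alone.

The proper test divides one spawning into three groups: eggs injected before insemination, zygotes injected at a recorded time, and uninjected controls. Collect each at late blastula and mesenchyme blastula. Assay alx1 and tbr, with foxA and gcm as checks on morpholino activity, and examine tbr in situ for defects that pooled RNA conceals.

Loss confined to the egg-injected group indicates a dependence that brief production satisfies. Persistence in injected zygotes alone is inconclusive, however abnormal they look. The 20-minute figure rests on limited evidence from one species, so establish the window for Arbacia by varying the time of the block at a fixed temperature.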